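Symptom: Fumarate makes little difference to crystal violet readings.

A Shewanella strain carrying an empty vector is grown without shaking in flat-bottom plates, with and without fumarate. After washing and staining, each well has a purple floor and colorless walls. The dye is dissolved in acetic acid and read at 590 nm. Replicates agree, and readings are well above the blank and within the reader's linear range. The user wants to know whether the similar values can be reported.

Action: Report them as usual. Totals can mislead when a heavy ring at the air–liquid line, sometimes enlarged by an empty vector, swamps a response on the oxygen-poor floor. In that case, the two regions need separate assessment. Here the walls are colorless, so the dissolved dye already represents the floor, and splitting the extraction would add nothing.

Subtract the blank, divide the fumarate mean by the untreated mean, and give a confidence interval based on independent cultures. State that fumarate caused no detectable change in this strain under these conditions.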